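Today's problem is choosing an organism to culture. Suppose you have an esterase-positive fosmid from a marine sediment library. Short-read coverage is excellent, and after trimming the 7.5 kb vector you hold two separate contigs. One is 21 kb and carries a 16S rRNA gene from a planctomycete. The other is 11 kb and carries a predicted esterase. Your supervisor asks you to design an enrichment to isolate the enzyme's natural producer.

Before you order any media, ask what ties that ribosomal gene to that enzyme. They share a clone, but a clone can hold two unrelated fragments separated by two complete vector copies. Short reads collapse those copies, and trimming hides them. You could spend months growing the wrong organism.

You may object that 32 kb is a respectable insert. Add one vector and you have 39.5 kb. Add another and you have 47. Lambda packages about 38 to 52, so size decides nothing. We know these double constructs occur, although we don't know how commonly.

So take a restreaked colony and sequence its fosmid with long reads. Leave the vector in, close the circle, and insist on reads running from unique sequence through each entire backbone into unique sequence again. Then digest with an enzyme whose only site occurs once in each backbone. One fragment means one backbone, two mean two, and the sizes should add up to your assembly.

If the contigs join directly, pursue your planctomycete. If vector divides them, classify the esterase contig on its own, and subclone the gene to confirm the activity before choosing an enrichment.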